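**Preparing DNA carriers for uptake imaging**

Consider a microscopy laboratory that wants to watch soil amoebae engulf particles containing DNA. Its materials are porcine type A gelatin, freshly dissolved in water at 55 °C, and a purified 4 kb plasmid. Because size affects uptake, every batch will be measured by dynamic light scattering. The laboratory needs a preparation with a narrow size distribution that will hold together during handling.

A batch mixed straight from the hot bath would misrepresent how small these carriers can be. Assembly at 55 °C tends to more than double the diameter and greatly broaden the distribution. Cool the gelatin to 37 °C, add an equal volume of equally warm plasmid, and vortex hard for one minute. Even room temperature is preferable to hot mixing, although each new gelatin needs its own temperature check.

Reserve further heating for finished particles. Alternating 30 minutes at 55 °C with 5 minutes at 0 °C, four times over, improves their durability without a crosslinker.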